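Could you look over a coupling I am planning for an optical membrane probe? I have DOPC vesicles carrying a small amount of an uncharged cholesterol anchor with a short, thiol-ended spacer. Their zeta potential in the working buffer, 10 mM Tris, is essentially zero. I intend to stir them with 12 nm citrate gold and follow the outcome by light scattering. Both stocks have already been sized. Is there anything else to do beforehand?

You can go ahead with direct mixing. Extra preparation is needed when an anionic thiol lipid such as DPSH makes the bilayer negative. In low salt, that bilayer repels citrate gold before bonds can form, so it has to be made positive first. Your anchor carries no charge, and your zeta reading shows that the finished vesicles are neutral. That barrier is absent.

For a first attempt, pipette 100 µL of vesicles at 3 mg/mL into 220 µL of stirred colloid containing about 1 mM gold atoms. Give it two hours at room temperature. Try a few ratios on either side, since these amounts may need adjusting for your anchor, and choose the most gold you can add without clumping.

Run the product next to your two stocks. Good evidence would be a Z-average that grows by around two gold diameters, together with polydispersity no higher than about 0.2 and no extra peak from free particles or aggregates. Vesicles lacking the thiol will help you tell whether attachment depends on it.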